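Ice is meant to keep pieces of mouse fat fresh until their heat production can be measured. Yet chilling lowers their resting output even after rewarming, for unknown reasons. Brown fat still responds strongly to stimulation, so it appears healthy.

Freezing is meant to preserve virophages, small viruses that depend on giant ones. Some from marine protists reportedly lose infectivity when frozen as free particles, also for unknown reasons. In both cases, a temperature chosen for protection costs the very property wanted.

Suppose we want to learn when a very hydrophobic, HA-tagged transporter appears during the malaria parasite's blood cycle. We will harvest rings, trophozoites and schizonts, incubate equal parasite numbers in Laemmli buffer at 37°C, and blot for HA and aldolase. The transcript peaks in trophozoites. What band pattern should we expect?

Our protective step is warming instead of boiling, and aldolase, like the stimulated fat, can look reassuring despite a loss. We might see a trophozoite peak, but could get blank lanes at stages that contain the protein.

Here the hazard is warmth. Even 37°C can make a very hydrophobic protein undetectable, probably by aggregation, while other transporters blot normally. How often is unknown, so begin with a pilot.

1. Treat a washed trophozoite pellet with DNase I to reduce viscosity.
2. Add one volume of unwarmed 2× Laemmli buffer and divide it.
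3. Incubate for 45 minutes, one portion at room temperature and one at 37°C.
4. Blot beside untagged controls, and use the clearer condition for every stage.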